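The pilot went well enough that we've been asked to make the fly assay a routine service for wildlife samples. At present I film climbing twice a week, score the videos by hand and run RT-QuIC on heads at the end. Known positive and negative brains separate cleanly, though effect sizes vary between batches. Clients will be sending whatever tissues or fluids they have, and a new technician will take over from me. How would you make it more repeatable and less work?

I'd make head RT-QuIC at a fixed age the routine readout for brain, and restrict what you accept, because your pilot only validates brain. Add lymph node next, and label other samples as research only until each type is validated with naturally infected material. Keep climbing and survival for those. Infected blood in particular can speed climbing decline and death while heads stay RT-QuIC negative, so call it by faster decline than with matched uninfected blood, in PrP flies but not in flies without PrP. There is no validated cutoff, so set one with known donors and confirm positives independently. A submission form should record species, tissue, additives and storage.

To cut the work, film several barcoded vials in a rack with a fixed drop, camera and lighting. Automate scoring with something like FreeClimber, checked against your hand scores. Your pilot videos will show whether two or three ages separate brain groups as well as twice-weekly filming.

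For repeatability, fix the food, larval density, temperature, sex and testing hour, and start with four to six vials of 15 per sample. Every batch needs a tissue-matched negative and strong and weak positives from single-use aliquots. Blood positives must come from infected animals, since brain-spiked blood only tests brain prions. Compare samples with their own batch's controls, set cutoffs beforehand, and repeat the batch if the weak positive fails. Report results as detected, not detected or inconclusive.

Have the technician run a blinded panel from your written protocol before you leave, which will expose the steps you forgot to write down. For clients who only need CWD status, direct ELISA or RT-QuIC is faster and cheaper.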